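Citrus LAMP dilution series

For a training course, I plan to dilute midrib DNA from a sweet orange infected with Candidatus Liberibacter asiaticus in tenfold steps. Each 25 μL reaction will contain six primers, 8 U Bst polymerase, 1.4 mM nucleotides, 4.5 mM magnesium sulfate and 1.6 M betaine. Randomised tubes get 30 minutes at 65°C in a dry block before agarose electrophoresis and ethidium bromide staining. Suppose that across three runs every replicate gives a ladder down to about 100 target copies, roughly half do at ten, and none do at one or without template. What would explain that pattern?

Let's picture what must happen in each tube. At least one target molecule has to be present, form the looped starting structure and amplify enough to show within 30 minutes. Once that happens, LAMP makes so much DNA that we tend to see either a full ladder or nothing.

Could the failures at ten copies just be tubes that received no target? With Poisson sampling, a mean of ten leaves only about one tube in 22,000 empty. To leave half empty, we would need a true mean near 0.7, so the copy estimate would have to be about fourteen times too high. Some calibration error is likely in a plant extract, but we need nothing that large if only some molecules start amplifying in time.

We can check that with a rough model. If each copy has about a 7% chance of launching a detectable reaction, we expect about 99.9% positives at 100 copies, 50% at ten and 7% at one. Seeing no positives among a modest number of single-copy tubes fits well.

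We might also wonder about plant inhibitors or spurious amplification. Inhibitors are diluted along with the target, so they would hurt the most concentrated samples first, and those all work. Background amplification frequent enough to explain half the ten-copy tubes should also appear at one copy and in the blanks, and it does not.

We are therefore seeing the normal, probabilistic detection limit of the assay. You can teach that about 100 copies per reaction is the lowest tested level detected consistently, ten copies is near the 50% point, and the 95% limit probably lies between them. Twofold dilutions across that interval would locate it more closely.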